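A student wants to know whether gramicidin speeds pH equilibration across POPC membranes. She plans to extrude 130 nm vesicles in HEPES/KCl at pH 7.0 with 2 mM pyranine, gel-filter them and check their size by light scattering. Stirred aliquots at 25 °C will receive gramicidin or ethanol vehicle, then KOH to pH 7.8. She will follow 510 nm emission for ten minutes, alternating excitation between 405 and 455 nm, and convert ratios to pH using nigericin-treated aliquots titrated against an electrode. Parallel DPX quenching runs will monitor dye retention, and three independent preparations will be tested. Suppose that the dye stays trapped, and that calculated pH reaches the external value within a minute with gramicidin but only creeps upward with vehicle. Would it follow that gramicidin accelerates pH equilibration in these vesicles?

When KOH arrives, each vesicle finds itself more acidic inside than outside. Protons begin to leave, but their departure makes the interior electrically negative, which opposes further loss unless another ion moves. Bare POPC passes potassium and chloride slowly, so a gradual creep is expected with vehicle. Gramicidin conducts both protons and potassium, allowing potassium to enter as protons leave. With KCl present, no separate carrier is needed to balance the charge.

One risk is that the dye meets the base outside the vesicles, through either incomplete gel filtration or leakage. Residual external dye would produce an immediate jump in both treatments, while leakage caused by gramicidin would appear in the DPX runs. Pyranine is also far too large to pass through the channel. Ethanol could loosen the bilayer, but the vehicle aliquots experience the same exposure and still equilibrate slowly.

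Another possibility is that the vesicles change while waiting between gramicidin and KOH. In the same HEPES/KCl buffer inside and out, they have no appreciable gradient to lose, so the driving force appears only with the pulse. The modest addition of base causes little osmotic stress, and stirring quickly disperses local alkalinity. A large population lacking channels would leave the average pH short of the external value, which is not what is seen.

The readout could mislead if trapped pyranine responded differently from free dye, but calibration with nigericin in the same vesicles accounts for that. The pH range suits pyranine, and the excitation ratio largely cancels dilution and bleaching. Mixing and wavelength switching may obscure the earliest kinetics, which would limit an exact rate without erasing such a large contrast.

It would follow, with high confidence, that gramicidin accelerates pH equilibration in these vesicles. That claim does not require knowing whether proton or counterion movement was originally limiting. The risk of an artefact is low, and she should go ahead as planned.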